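A polymer chemist would naturally assume that any polymer left on well-washed cellulose is grafted to it. Yet a reaction containing crosslinker can also make separate insoluble particles. These become trapped when the cellulose is precipitated, survive washing, and swell the infrared estimate of grafting.

An exercise physiologist might likewise score rehydration as fluid drunk minus urine passed. Water lost in stool then counts as retained. Because a concentrated milk drink can increase that loss, its apparent lead may vanish or reverse in a full accounting.

Each figure bears one component's name while containing a second, which varies between treatments.

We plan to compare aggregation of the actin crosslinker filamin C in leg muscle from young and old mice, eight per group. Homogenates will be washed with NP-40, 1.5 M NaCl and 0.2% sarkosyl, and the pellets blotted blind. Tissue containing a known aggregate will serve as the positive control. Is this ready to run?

Here, too, everything left over receives a single label.

| Total | Intended part | Extra part |
|---|---|---|
| Polymer signal | Grafts | Particles |
| Retained fluid | Body water | Stool water |
| Pelleted filamin | Aggregates | Possibly actin-bound filamin |

If old muscle loses functional filamin, rising aggregation could look like a decline. The brain protein TRIOBP-1 can show such a reversal, probably through actin binding. For filamin it is a suspicion, which the positive control cannot dismiss.

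Mild pellets may mainly measure functional protein, so pilot a harsher preparation first. Use cold 0.5% Triton, 1.6 M sucrose, 1 M NaCl with DNase for 16 hours, and two 0.5% sarkosyl washes. Strengthen the washes if actin persists, and ease them if the known aggregate disappears. Compare ages only once actin is undetectable and that aggregate remains.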